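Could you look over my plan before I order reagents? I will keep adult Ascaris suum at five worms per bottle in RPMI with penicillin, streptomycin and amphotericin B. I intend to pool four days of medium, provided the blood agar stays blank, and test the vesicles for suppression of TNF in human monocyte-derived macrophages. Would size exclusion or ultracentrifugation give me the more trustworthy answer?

Either will do, but neither reliably removes mycoplasma, which matters more. It can outlast your antibiotics, go unseen on blood agar and in endotoxin tests, and stimulate macrophages from within your vesicle fraction. Add ciprofloxacin and a mycoplasma kit to your order.

1. Prepare 0.9% saline containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Give four quarter-hour washes and three hour-long washes at 37 °C, replacing the liquid between them.
2. Include all four at half concentration in every daily change of serum-free RPMI. Do not assume gentamicin is a substitute.
3. Screen each day's medium with the kit and on agar. Only double negatives enter the pool.
4. End after day three, as the worms tend to deteriorate on day four.
5. Calculate endotoxin per well as stock concentration times the fraction of well volume added. Run vesicle-only, vesicle-depleted and processed worm-free controls.

Support for ciprofloxacin here is limited, and effects on vesicles remain uncertain. You can check by screening and assaying a bottle cultured without it.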